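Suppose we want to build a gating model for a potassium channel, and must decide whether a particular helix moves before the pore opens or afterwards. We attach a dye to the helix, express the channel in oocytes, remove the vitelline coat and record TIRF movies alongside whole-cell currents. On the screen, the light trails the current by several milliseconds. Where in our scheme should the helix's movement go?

The light and the current come from membranes that need not be at the same voltage. Current comes mostly from surface exposed to the bath. Light comes from surface sealed against glass, which charges through a narrow cleft. An early movement can thus look late and put your model in the wrong order.

How late? Multiply saline resistivity, capacitance per area and contact radius squared, then divide by six times the cleft height. A 200 µm radius gives roughly ten milliseconds at five nanometres, and one at fifty, before allowing for folds.

So we repeat the recording with the cleft held open by a wet, conductive polymer, staying within the hundred or so nanometres we can illuminate. Albumin discourages sticking but is too thin. We use high-molecular-weight polyethylenimine. You might expect a polycation to pin the membrane down, yet this one cushions it.

Begin with piranha cleaning, adding three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid. You must be trained, protected and working in a fume hood. Exclude organics and never cap it. Rinse the coverslips abundantly and keep them in water. At the last moment, blow one dry with nitrogen and add a cured silicone chamber.

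Next, make saline at about pH 7.4 containing, in millimolar, 96 NaCl, 2 KCl, 1 MgCl₂, 1.8 CaCl₂ and 20 HEPES. Dissolve the 750,000 molecular weight polymer in it at about 8.6 mg/mL and coat for thirty minutes. Flush well with saline, leaving the chamber full. Shrink your oocyte in hypertonic solution, peel it and set it down.

Now time the underside with the voltage dye di-8-ANEPPS, on treated and untreated glass. Charging must be several times faster than the steps you are ordering, or you must modify the coating or lessen the contact. Check that single molecules still show and that their average matches the macroscopic response. Because submillisecond performance remains unestablished, verify rapid steps by cut-open voltage-clamp fluorimetry. Only then place the helix in your scheme.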